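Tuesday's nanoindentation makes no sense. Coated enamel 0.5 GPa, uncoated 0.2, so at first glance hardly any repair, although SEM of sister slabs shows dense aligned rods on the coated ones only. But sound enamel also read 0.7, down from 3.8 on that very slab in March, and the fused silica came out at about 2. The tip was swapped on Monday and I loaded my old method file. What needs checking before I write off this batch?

Check the tip area function first, because your old method file probably loaded the previous tip's calibration. Fused silica should give a hardness of about 9 to 9.5 GPa, so both it and your sound enamel are reading roughly five times too low. Keep the batch. Coated enamel is about 70% as hard as sound enamel, against 30% for uncoated, which fits your SEM. Those ratios are provisional, since the error can vary with depth.

Confirm which tip is installed and which calibration the file uses. A cube corner analyzed as a Berkovich would give a large underestimate, as could a sharp tip analyzed with a worn tip's area function at shallow depths. The next suspects are a poorly seated tip or wrong frame compliance, followed by false surface detection from debris or unsuitable approach settings.

Tuesday's silica curves should separate these. If only the area function is wrong, they will look normal and the reduced modulus will be around 32 GPa instead of 70, since it scales with the square root of the area error. A much lower modulus that falls with load suggests compliance or a loose mount, so have the tip reseated. A long, flat start suggests false contact, so clean the tip and correct the zero point.

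Once the tip is secure, run the instrument's tip change calibrations, then fit frame compliance and a new area function using 25 or more silica indents spanning your working depths. Verify with fresh silica indents and your sound slab, which should return to about 3.8 GPa at the same hydration as in March. If silica still fails, try a known good tip or call for service.

If only the area function was wrong, you can reprocess Tuesday's raw curves without new indents. Otherwise, repeat on fresh areas, staying within about a tenth of the regrown layer's thickness if you want its own hardness. Starting each session with a few silica indents will catch this early.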